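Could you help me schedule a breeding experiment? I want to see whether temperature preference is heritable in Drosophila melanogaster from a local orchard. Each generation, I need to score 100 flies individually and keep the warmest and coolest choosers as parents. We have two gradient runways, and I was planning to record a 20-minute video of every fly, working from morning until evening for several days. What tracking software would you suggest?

You can skip the software and most of the waiting. On its own, a fly reaches its chosen temperature in roughly three minutes, and its position then tells you about as much as it would at twenty. All-day sessions would also muddle your selection: flies prefer more warmth later in the light period, so your warm parents would partly just be those tested last.

Stabilize both runways at 18–30°C. Put one fly in each, leave it for three minutes, and measure the temperature once at its resting spot. Return it to a numbered vial and verify the gradient.

Allowing a minute for handling, each runway scores 120 / 4 = 30 flies in two hours. Two runways will cover your 100 in two afternoons, using the same hours each time.

Support for this timing comes from one laboratory, so first try your orchard stock at 3, 10 and 20 minutes. Wait longer only if the drift is large enough to affect selection. Retest some flies the next day to confirm that their choices repeat.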